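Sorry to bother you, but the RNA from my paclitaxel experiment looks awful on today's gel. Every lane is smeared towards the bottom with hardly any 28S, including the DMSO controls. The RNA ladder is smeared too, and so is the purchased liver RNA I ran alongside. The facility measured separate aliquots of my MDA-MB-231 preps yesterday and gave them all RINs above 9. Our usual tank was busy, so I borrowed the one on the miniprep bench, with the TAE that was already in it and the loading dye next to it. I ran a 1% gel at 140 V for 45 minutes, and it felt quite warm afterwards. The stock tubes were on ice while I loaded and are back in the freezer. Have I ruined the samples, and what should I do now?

Your samples are almost certainly fine. They scored above 9 yesterday, and the ladder and purchased RNA smeared too, so the damage happened during loading or running. The likeliest cause is RNase A from the miniprep bench, since it is in the plasmid resuspension buffer and easily gets into tanks, TAE and loading dye. The warm run may have added to the smearing.

Use your usual tank, or clean the tank, tray and comb with an RNase decontaminant and rinse well with RNase-free water. Make a new 1% gel with fresh buffer, and use your RNA pipettes, filter tips and unopened formamide loading dye. Heat about 500 ng of RNA in the dye at 70°C for five minutes, chill it, and run at about 5 V per cm between the electrodes, typically 70 to 90 V in a mini tank.

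Start with just the ladder, liver RNA and one DMSO control. Sharp bands, with 28S about twice as bright as 18S, mean you can carry on. If all three smear, try fresh standards and replace any water used for dilution. If only yours smears, have the facility recheck that stock, particularly if a tip touched the borrowed dye before entering it.

If the gel was only a quality check and the stocks saw only clean tips, you can simply rely on yesterday's RINs.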